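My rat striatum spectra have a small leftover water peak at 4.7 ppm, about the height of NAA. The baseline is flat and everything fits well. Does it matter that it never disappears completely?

No, it doesn't matter. Water starts out thousands of times larger than the metabolite signals, so a residual about the height of NAA means your suppression is working very well. With a flat baseline and good fits, I'd keep the settings and carry on.

A little leftover water can even be useful as a reference for frequency and phase correction of individual averages. The usual fitting range of about 0.2 to 4.2 ppm leaves it out, so there's no need to remove it in processing either.

I'd only revisit it if one of these appears:

- If its tail starts tilting the baseline around 3.9 to 4.2 ppm, reshim and recalibrate the suppression power.
- If it grows steadily during a scan, check for frequency drift or movement and recentre on water.

Save one of these spectra as a benchmark, so that any later change is easy to spot.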